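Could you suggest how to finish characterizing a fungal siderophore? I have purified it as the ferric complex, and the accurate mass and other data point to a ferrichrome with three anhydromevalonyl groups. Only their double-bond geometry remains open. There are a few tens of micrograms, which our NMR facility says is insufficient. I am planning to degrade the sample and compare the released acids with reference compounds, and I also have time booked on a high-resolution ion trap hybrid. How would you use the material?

Postpone the degradation, because MS/MS can probably answer this once the iron is out. Running your complex as it stands would help little, since both geometries give similar spectra with the metal bound.

Try an aliquot first. Warm it in water with excess 8-hydroxyquinoline for 30 minutes at 60 °C, wash five times with chloroform, and desalt the water layer on C18. In positive electrospray, select the protonated ligand, 52.91 Da below the protonated complex. Start near 35% normalized collision energy and check neighboring settings.

A trans compound gives many fragments, including a prominent one 130.074 Da below the precursor. That ion has expelled a hydroxyornithine residue from the ring while keeping every acyl group. A cis compound gives few fragments, mostly from shedding one, two and three acyl groups of 112.052 Da.

Do not call trans from a small loss of nominally 130, because cis can lose acyl plus water (130.063 Da). A resolving power around 100,000 separates these. Describe your result as an MS/MS assignment, and get standards if it looks intermediate, as the supporting evidence is still narrow.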